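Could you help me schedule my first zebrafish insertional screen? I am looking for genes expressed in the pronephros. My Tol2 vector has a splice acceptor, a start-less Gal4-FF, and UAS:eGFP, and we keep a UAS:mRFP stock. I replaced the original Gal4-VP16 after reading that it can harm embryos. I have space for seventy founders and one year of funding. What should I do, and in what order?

1. Restore Gal4-VP16 now, as this matters most. Your activator is expressed only as a fusion at endogenous levels, and Gal4-FF is probably too weak there. You could spend the year and recover nothing. The harm you read about comes with overexpression and has not been seen overtly in these traps.

2. Compare your two plasmids, because the case against Gal4-FF rests on one backbone. Inject about 25 pg of each, alone and with 25 pg of transposase mRNA. On day three, use the same microscope settings throughout. Plasmid alone should give darkness, while adding transposase should label cells in almost every embryo, with 20–30% bright or broadly labeled. Do not raise fish from a visibly dimmer vector.

3. Grow up the brightest 20–30%. With Gal4-VP16, seventy screened founders should give around ten lines across all tissues, so few may label kidney.

4. Cross founders directly to UAS:mRFP. Keep candidates showing both colors, since green alone indicates an enhancer trap.

5. Map insertions by inverse PCR or 5′ RACE, and confirm an in-frame fusion linked to fluorescence.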